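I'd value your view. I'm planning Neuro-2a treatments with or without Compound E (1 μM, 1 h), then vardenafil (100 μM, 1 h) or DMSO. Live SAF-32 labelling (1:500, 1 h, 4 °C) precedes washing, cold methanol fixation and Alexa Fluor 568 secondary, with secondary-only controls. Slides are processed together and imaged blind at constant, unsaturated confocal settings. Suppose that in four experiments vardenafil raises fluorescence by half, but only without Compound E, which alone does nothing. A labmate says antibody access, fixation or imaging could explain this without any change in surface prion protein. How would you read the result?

I start by asking what an artefact would have to do here. It would need to raise the signal by half after vardenafil, disappear with Compound E, and leave Compound E alone looking like the control. Fixation and imaging are poor candidates. The primary antibody binds living cells in the cold, when endocytosis is largely stopped, and is washed away before methanol opens them. Intracellular prion protein therefore sees essentially no primary. Shared processing and fixed, unsaturated settings give no reason for a treatment-specific difference, and secondary-only controls cover background fluorescence.

Could 100 μM vardenafil make cells leaky or round them up, improving access or concentrating the signal? That would need widespread damage or shape change within an hour, which Compound E would also have to prevent. I think that unlikely, and it should be visible as cytoplasmic staining or altered outlines in the same images.

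I also wonder about the epitope. SAF-32 recognises the amino-terminal octarepeat region, so reduced cleavage of that end could raise staining without increasing the total number of anchored molecules. That would still be a real increase in intact surface protein. Unmasking of this flexible, exposed region is possible, but nothing here favours it.

I would read the result as vardenafil increasing surface, SAF-32-reactive prion protein by roughly half, through a process blocked by Compound E and therefore probably requiring γ-secretase activity. Your labmate's alternatives fit the pattern poorly. The experiment leaves open whether delivery, removal or cleavage changed, and at this dose whether PDE5 is the relevant target.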